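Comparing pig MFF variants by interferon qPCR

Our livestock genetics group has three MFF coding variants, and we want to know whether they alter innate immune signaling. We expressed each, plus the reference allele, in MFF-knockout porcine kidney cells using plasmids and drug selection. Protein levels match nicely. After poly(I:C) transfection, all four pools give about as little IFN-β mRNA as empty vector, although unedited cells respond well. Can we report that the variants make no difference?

Best answer: You cannot compare variants until the reference allele rescues. With stable expression, wild-type MFF can become excessively phosphorylated at the AMPK site that inhibits its support of MAVS. All four proteins could be switched off for signaling, however well their bands match. Restored fission would not reassure me either, since the phosphorylated form favors it.

Return to the knockout and transfect each allele without selection. Include DNA-matched vector controls in both unedited and knockout cells, plus unstimulated wells. After roughly a day, transfect the well-fed cultures with 1 µg/mL low-molecular-weight poly(I:C), and harvest at eight hours.

In parallel, measure phosphorylated MFF relative to total MFF in unedited cells, transient transfectants and your existing pools. A ratio that is raised in the pools would support this explanation. That check matters because the evidence comes from mouse fibroblasts and may not carry over to pigs.

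The porcine equivalent of S146A, located by alignment, could provide a stable positive control. Keep that substitution out of your test alleles, as it could conceal differences in AMPK regulation.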